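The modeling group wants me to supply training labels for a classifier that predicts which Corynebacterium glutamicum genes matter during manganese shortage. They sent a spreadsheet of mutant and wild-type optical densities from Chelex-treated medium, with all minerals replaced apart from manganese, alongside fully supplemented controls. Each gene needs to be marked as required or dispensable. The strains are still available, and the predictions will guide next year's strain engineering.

I can't trust the negative labels yet. Iron was replaced, and a mere 1 µM can conceal a manganese-related defect, so the classifier could learn false negatives. With only one gene in one species as precedent, I need to test this directly. I'll regrow the strains, withholding manganese, iron and zinc from preculture onward, with individual 1 µM additions and a replete control. Mutants that lag behind wild type and recover with manganese become provisional positives, even when iron works too. Final labels await independent evidence that removing manganese importers aggravates the defect, relative to the importer-deficient parent.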